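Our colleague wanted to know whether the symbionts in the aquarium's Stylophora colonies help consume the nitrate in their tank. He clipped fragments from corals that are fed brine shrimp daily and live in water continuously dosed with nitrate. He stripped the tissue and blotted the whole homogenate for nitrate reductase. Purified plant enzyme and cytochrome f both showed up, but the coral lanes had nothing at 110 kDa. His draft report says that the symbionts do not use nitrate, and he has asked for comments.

These corals had an uninterrupted supply of nitrogen right up to sampling. Even in culture, Symbiodiniaceae living on plentiful nitrate can show no nitrate reductase band. The protein accumulates strongly when nitrate returns after a shortage. His controls suggest that the blot ran properly, but the conclusion does not follow, and I would repeat the work as follows.

1. Move replicate fragments to a separate tank and stop feeding for two weeks. Then hold them in nitrogen-depleted seawater for 24 hours. This preparation and the pulse that follows are the essential changes.
2. Add 50 μM nitrate with the lights on, keeping out ammonium, which suppresses the response. Leave some fragments unenriched for comparison, but do not count them as true negatives, because they can also produce a band.
3. Sample at zero, three and six hours. Expect a weak signal at three hours that is fading by six, so an overnight incubation could miss it.
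4. Isolate the symbionts from fresh tissue and extract them at once. They give a stronger signal than whole homogenate.
5. Run purified plant enzyme and an induced culture extract beside the samples. To make that extract, keep cultured symbionts without nitrogen for four days, then give 500 μM nitrate for three to six hours in the light.
6. Divide the background-corrected 110 kDa signal by cytochrome f near 32 kDa, and verify the band by peptide competition or mass spectrometry. A missing plant band points to the blot. If only the plant standard appears, examine induction, extraction and antibody recognition.

The evidence in corals is thin, and enrichment does not always raise the signal above that in unenriched water, so he should pilot the schedule on spare fragments. The dose is also far above reef levels. Finally, antibodies detect inactive enzyme too. To learn whether the colonies assimilate nitrate in their usual tank, he should measure incorporation of isotopically labelled nitrate under those conditions.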